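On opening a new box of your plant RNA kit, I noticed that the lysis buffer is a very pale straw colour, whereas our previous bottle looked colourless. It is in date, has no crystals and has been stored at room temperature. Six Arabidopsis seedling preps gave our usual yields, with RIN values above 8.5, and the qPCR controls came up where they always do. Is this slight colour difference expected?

Yes, a very pale straw colour is generally normal, and you can keep using the bottle. Plant RNA lysis buffers usually contain concentrated guanidine salts, which can vary slightly in colour between lots and yellow a little with time or light without affecting performance.

Your own results are the best evidence here. The usual yields and RIN values above 8.5 show that the buffer is lysing the tissue and protecting the RNA, and the unchanged qPCR controls give no sign of inhibition. There is no need to repeat those six preps or run further checks.

Keep the bottle tightly capped at room temperature and out of direct sunlight. If your protocol calls for β-mercaptoethanol or DTT, add it to just the amount you need that day. Should crystals appear in a cold room, warm the bottle gently as the handbook directs and mix until they dissolve.

It would only be worth contacting technical support, with the lot number and a photo, if the buffer darkened markedly, developed cloudiness that would not clear, or began giving poorer results.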